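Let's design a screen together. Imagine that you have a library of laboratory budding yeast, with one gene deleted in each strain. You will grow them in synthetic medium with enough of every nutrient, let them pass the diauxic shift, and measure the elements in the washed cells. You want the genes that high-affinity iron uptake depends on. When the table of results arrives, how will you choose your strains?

In yeast grown this way, broken iron uptake can show up as extra molybdenum with no significant change in iron. Copper, cobalt, manganese and zinc can all sit still as well. Take away Fet3 or Ftr1 and you should expect roughly 1.2 to 2 times the usual molybdenum. Take away Ctr1, their copper supply, and expect double or more. Sort only by iron, and you can walk straight past them.

So correct for biomass and plate, and collect three groups relative to the library median: high molybdenum, low iron and low copper. Hold the false discovery rate at five percent. Whether this beats other ways of finding new mutants hasn't been tested.

Now, some relevant deletions leave molybdenum alone, so a normal value acquits nobody. And other faults raise it, mitochondrial ones being your chief worry. Ask whether each candidate is sensitive to an iron chelator, turns on its iron regulon, and recovers with iron or copper. Try glycerol with and without those metals. Judge the answers as a set, and when molybdenum is up but iron looks fine, keep that strain and test it.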